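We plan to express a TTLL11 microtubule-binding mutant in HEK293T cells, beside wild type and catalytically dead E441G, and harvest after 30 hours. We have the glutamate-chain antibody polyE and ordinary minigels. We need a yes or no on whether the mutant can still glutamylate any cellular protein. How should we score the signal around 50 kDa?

You will be reading one window that several proteins occupy, and things that coincide tend to be credited to the familiar one. A drug crystal, for instance, can pass for amorphous material because both give a Raman band at the same position. Here, polyE sees an unidentified TTLL11 substrate between α- and β-tubulin, which stays modified in binding mutants. Anyone measuring activity on tubulin must locate β independently and exclude that band.

The overlap only misleads, though, if your conclusion names the protein. You are asking about any protein, so the middle band is perfectly good evidence, even if it supplies most of the signal.

Use your minigels, box the whole region, normalise for loading, and compare with E441G at similar expression. If the mutant reproducibly exceeds that control, report that it retains glutamylating activity in cells.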